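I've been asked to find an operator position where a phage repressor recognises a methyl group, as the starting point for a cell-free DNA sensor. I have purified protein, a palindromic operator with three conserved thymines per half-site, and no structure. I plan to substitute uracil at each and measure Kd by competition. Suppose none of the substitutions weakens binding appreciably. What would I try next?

Before changing repressors, I should consider what that screen measures. It takes away one support and records only whether the job still gets done. Anything able to work in a second way can pass such a test while missing something it normally uses. A poorly coordinated mouse can post a healthy time on a beam by crawling instead of walking.

My repressor might also change posture, distorting the DNA to win back the energy the methyl supplied. I'd underrate the position and perhaps discard just what the sensor needs. The precedent is only one site in one protein, but three flat results wouldn't exclude it.

Since uracil can preserve affinity even at a recognised methyl, probably through such an adjustment, I'd next test the methyl on another base. I'd put C:G and 5-methyl-C:G at each position in one half-site of a 60-base-pair duplex and compare replicate Kd values. I'd also footprint the thymine, uracil and methylcytosine versions with DNase I, free and saturated, using the untouched half-site to confirm occupancy. Any position where methylation restores binding with a normal footprint would go forward.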